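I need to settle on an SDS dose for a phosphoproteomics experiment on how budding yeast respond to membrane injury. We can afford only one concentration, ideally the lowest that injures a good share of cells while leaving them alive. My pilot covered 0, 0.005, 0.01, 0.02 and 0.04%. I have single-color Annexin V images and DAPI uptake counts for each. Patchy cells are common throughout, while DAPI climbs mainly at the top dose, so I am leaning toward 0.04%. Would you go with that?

I would rerun the pilot first, as neither curve can locate the dose you want. Yeast appear to mend small wounds, using calcium, before much DAPI gets through. Choosing by uptake could therefore push you to a dose that overwhelms repair. Meanwhile, Annexin V binds phosphatidylserine at ordinary bud scars, which raises the baseline and masks new injuries in mothers, even after you subtract the zero dose.

**Rebuild the dose curve.** Expose cells to each concentration for three hours in rich medium. Move them into buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature, timing the digestion so that the probe reaches the membrane and scars survive. Stain with red Annexin V for 20 minutes and then with Calcofluor white. Acquire whole-cell stacks of both.

**Separate scars from wounds.** This will change the curve most. Omit any patch on a ring of chitin, but include patches on spots of chitin, which form at damage sites. At each dose, work out 100 × (cells bearing a patch outside scars) / (all cells scored). Keep a separate count of lysed and uniformly red cells.

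**Check the classification.** Support for the scar signal is still limited, so measure it at zero SDS. Most patches there should coincide with rings, while those appearing with dose should coincide with spots.

**Show that membranes open.** At promising doses, put undigested cells in DAPI medium for 15 minutes in four tubes: untreated, SDS only, 20 mM EGTA only, and both. Look for high uptake in the last tube alone. Blocking repair can turn a small positive minority into a majority, though some of that may be sensitization by EGTA. Local Pkc1-GFP recruitment to the cortex would add confidence.

**Choose.** Take the lowest dose that clearly raises non-scar patches, passes the four-tube test and causes little lysis. Neither readout gives the exact fraction of cells ever injured.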